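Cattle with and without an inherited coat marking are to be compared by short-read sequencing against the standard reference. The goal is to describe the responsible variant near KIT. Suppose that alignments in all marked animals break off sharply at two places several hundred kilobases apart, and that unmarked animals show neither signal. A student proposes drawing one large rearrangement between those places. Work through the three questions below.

Neither place has been sequenced from one flank to the other, so both proposed ends rest on where an aligner put short reads.

**1. Does the association with the marking establish two breakpoints?**

It does not. At cattle KIT, a single segment missing from the reference can produce clipped reads at its true position and at a remote, intact site. Both sets come from a real allele, so both follow the trait even though one is misplaced.

**2. What distinguishes an altered site from an intact one?**

Sequence across each does. Run long-range PCR from cleanly aligned flanks in animals of contrasting genotype, then read the products with long reads. Choose homozygotes because PCR favours shorter alleles. A site is intact when the homozygous carrier matches the reference throughout.

**3. How should the student finish the analysis?**

The student should correct the recovered allele with short reads, locate it by BLAST and insert it into the reference, adjusting the junctions until clipping there stops. Remapping should largely clear both clusters. The drawing should then show the sequenced change at its true position and leave any intact site unbroken.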